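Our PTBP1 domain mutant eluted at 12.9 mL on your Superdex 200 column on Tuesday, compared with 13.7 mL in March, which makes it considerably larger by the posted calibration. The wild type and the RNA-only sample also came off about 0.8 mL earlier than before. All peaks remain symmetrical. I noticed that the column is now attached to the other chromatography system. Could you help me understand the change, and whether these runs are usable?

The shift almost certainly comes from the move to the other system, and the runs should be usable. Three different samples, including RNA alone, all moved by the same 0.8 mL, so there is no evidence that your mutant has become larger. The symmetrical peaks also argue against column damage.

Reported elution volume includes the path from the injection valve to the column and from the column to the UV cell. Shorter or narrower tubing, or fewer valves, makes everything appear earlier by a fixed amount. A different sample loop, or a method that sets zero at a different point relative to injection, can do the same. First check that both sets of chromatograms are zeroed at injection, then compare the loops and plumbing. If those match, check whether the bed has compressed or the top adapter was lowered during the move.

You can compare Tuesday's samples directly with one another, and the mutant's position relative to wild type is unchanged since March. The posted calibration, however, does not apply to the new setup. Adding 0.8 mL is reasonable for a rough comparison and puts your mutant back at 13.7 mL, but I would not report a mass from that correction.

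To confirm the offset, inject one of the original standards, which should also elute about 0.8 mL early. If you need apparent masses, run the full set on the current system with Tuesday's buffer, loop, sample volume and flow rate. You can apply that curve to Tuesday's data without repeating the samples, provided the plumbing has not changed. Bear in mind that multidomain PTBP1 is elongated and runs large against globular standards, so SEC-MALS is better for any claim about oligomeric state.

Before collecting more fractions, check that the delay volume between the detector and collector is set correctly on this system, so that the tubes match the peaks.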